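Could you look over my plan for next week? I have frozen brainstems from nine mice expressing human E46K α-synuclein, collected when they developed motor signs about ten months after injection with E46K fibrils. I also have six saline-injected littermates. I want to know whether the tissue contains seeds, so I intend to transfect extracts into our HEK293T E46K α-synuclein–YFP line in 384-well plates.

Use full-length E46K,A53T α-synuclein–YFP as your main reporter. E46K alone can miss these brain seeds entirely, possibly because they grow too slowly to keep up with daily cell division. Your ten-month incubation hints at that. Keeping E46K should preserve compatibility, while adding A53T accelerates aggregation.

At day four, compare aggregate fluorescence per cell with the same line given littermate extract. The evidence for this choice is limited, so first try both lines on a brainstem with aggregates confirmed by blot, and keep the one that distinguishes it best from controls.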